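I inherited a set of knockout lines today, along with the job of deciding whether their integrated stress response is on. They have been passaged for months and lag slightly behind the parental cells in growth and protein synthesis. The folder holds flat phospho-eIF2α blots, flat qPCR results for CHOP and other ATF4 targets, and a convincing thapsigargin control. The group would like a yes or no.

What would a yes look like here? Any response is probably weak, and feedback has had months to dampen it, so I could get this same folder either way. Thapsigargin doesn't settle that, because it never tests sensitivity to small changes.

I need to look at ATF4 translation itself. I'll use a red reporter downstream of ATF4's two upstream open reading frames, with GFP under its own copy of the same promoter, since these cells make less protein generally. I'll keep transduction under half and sort every line alike. Then I'll collect 5,000 or more singlets per sample on the cytometer, take the median of their red/GFP ratios, and divide by the same-day parental vehicle value. Four separate days will be my replicates.

What would convince me? The clones must repeatedly come out above 1. They must also move toward parental levels both after 24 hours in 500 nM ISRIB and after I restore the protein with a blue tag, comparing blue cells against tag-only controls. This approach hasn't been widely validated, so I'll check that dimmer GFP isn't producing the difference. For now, my answer is that we don't know.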